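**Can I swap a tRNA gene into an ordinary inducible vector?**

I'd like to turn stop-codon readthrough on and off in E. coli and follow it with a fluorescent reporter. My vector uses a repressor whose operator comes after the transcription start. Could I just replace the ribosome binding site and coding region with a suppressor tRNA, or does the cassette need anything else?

**Best answer**

Add a self-cleaving hammerhead ribozyme, so that the transcript reads operator, hammerhead, tRNA. Design it to cut exactly at the boundary before the tRNA's first nucleotide, with a 5′ arm that base-pairs with the start of the tRNA. You don't have to move the operator.

Your simple swap would make an RNA with the operator stuck on the front of the suppressor. People generally figure that RNase P will clip it off like a normal leader and leave plenty of usable tRNA. However, a construct like that can be totally dead. It happens in E. coli with the leucine amber suppressor supP behind the lactate-responsive LldR promoter, and there the hammerhead gets you inducible readthrough back.

Some other combinations may be fine without it, so if you already had a direct fusion with a strong on state and a good off state, I'd leave it alone. Dropping a natural leader in after the operator isn't a recognized equivalent and would need testing too. Since you're starting from scratch, put the ribozyme in your first order.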